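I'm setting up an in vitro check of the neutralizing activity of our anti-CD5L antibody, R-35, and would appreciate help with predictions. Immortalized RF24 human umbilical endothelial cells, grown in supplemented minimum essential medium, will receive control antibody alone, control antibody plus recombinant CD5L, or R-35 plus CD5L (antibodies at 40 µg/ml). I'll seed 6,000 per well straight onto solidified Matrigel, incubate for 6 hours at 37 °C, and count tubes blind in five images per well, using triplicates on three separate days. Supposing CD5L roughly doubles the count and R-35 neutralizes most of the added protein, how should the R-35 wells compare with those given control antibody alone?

The R-35 wells should come out close to those given control antibody alone, probably slightly above. If the baseline is 20 tubes per image and CD5L raises it to 40, removing 80–90% of that effect would leave roughly 22–24. Such a small excess may be lost in day-to-day variation. Counts could also dip a little below baseline if R-35 blocks CD5L that the cells secrete themselves.

Could immortalization distort this? RF24 cells may differ from primary cells in their sensitivity to CD5L, but all three groups use the same line, and the doubling you suppose means it responds well enough to report active protein. R-35 works by binding CD5L outside the cell, which does not depend on how the cells were immortalized. Their origin would matter for a claim about normal blood vessels, but it doesn't alter a test of neutralization.

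The prediction holds, so expect R-35 plus CD5L to give near-baseline counts, a little over half those with control antibody plus CD5L.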